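Dear student,

In a mouse's brain, a fungal gene on a copper-repressible promoter runs at full blast, while in the lung it is turned down. The brain seems an ideal control. Yet the fungus can suffer there too, probably from excess expression, and subtracting that loss understates the lung effect. Being switched on doesn't make a gene normal. That brings me to your proposal.

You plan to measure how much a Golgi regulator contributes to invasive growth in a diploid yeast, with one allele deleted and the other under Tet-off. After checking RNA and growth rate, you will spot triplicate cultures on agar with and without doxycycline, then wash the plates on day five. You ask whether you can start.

Your benchmark is also a rewired organism, and a handicap present on both sides of a comparison goes uncounted. Your drug-free plate corresponds to the brain, although any impairment needn't arise the same way. If invasion is already weak there, the regulator will seem less important than it is.

These strains can be partial mutants without doxycycline, however reassuring their RNA and growth. Please first build an add-back with the gene's own promoter and terminator. Spot it and the wild-type parent beside your strain on both media. Measure the total defect against the parent, and attribute any drug-free shortfall to the gene only if the add-back repairs it.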